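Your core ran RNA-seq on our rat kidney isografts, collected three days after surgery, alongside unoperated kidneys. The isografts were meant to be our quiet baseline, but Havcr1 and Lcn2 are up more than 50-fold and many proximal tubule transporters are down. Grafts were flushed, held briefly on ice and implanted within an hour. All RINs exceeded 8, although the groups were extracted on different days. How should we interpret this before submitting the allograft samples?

This is most likely real ischemia-reperfusion injury, and it doesn't mean the isografts failed as controls. Havcr1 (KIM-1) and Lcn2 (NGAL) start very low and rise steeply even after brief ischemia, while injured proximal tubules turn down their transporters. Day 3 is well within that response, so an isograft is free of rejection but not yet quiet.

Extraction day is confounded with group, so we can't remove its effect computationally. However, with good RINs it is very unlikely to produce changes this large and specific. Treat small differences more cautiously.

Before submitting the allografts, I'd do the following:

1. Confirm the injury with PAS sections and any stored serum. Patchy brush border loss and regeneration with modestly raised creatinine would fit. Infarction, hydronephrosis or markedly high creatinine would suggest a surgical complication.
2. Look at each animal on a PCA plot and against its ischemia times. A shift shared by all the isografts supports the expected response, whereas one or two extreme grafts deserve a look at the surgical notes.
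3. Check what the grafts were flushed with. Cold saline can worsen and prolong tubular injury even with brief ischemia, probably by promoting cell swelling. This may not hold in every lab, so if you used saline, compare a few isografts flushed with it or with HTK preservation solution at 4°C before switching both groups.
4. Make allograft versus isograft your primary comparison, matching harvest day, flush solution, ischemia times, native nephrectomy and the region sampled. Keep the unoperated kidneys as the reference for what transplantation itself does.
5. Avoid repeating the batch problem. Ideally, re-extract stored isograft and normal tissue alongside the allografts, with groups mixed across days, and prepare the libraries together. If only RNA remains, include three or four aliquots per group, which will bridge library and sequencing batches, though not extraction.

In the allografts, look for T cell and interferon responses above the isograft level, such as Cd3e, Gzmb, Ifng, Cxcl9 and Cxcl10. Infiltrating cells also dilute tubular transcripts, so lower transporter counts won't necessarily mean less expression per cell.

If you need a quieter baseline, add isografts at two to four weeks, with allografts matched in time if they survive that long. For early rejection, your day 3 isografts are the right control.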